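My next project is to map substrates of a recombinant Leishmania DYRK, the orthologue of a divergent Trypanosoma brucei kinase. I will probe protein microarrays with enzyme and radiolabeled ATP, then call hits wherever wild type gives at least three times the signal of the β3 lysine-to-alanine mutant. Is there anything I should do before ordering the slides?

Find out how active that mutant is. Its T. brucei counterpart retains around half of normal activity on a generic substrate, despite a knockout-like phenotype. If yours did likewise on the slides, true substrates would show only about twofold differences and miss your cutoff.

Run a linear-range solution assay at the array's ATP concentration, comparing blot-matched mutant and wild type with a mock purification. Should the mutant stand well above mock, test it afresh with catalytic-aspartate and activation-loop variants. Order slides once you have active wild type and a well-expressed control near background.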